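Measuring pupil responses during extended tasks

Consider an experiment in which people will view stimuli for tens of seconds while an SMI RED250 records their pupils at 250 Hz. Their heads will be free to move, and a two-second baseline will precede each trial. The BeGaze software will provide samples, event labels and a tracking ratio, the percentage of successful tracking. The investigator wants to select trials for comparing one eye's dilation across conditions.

A pupil record is a stream of samples that software sorts into events such as fixations and blinks. In head-free RED250 recordings, BeGaze also labels long stretches of missing signal as blinks, which its ratio does not penalize. Many incomplete trials consequently pass screening. One with a nearly flawless ratio can lack about a third of an eye's data, although the typical loss is uncertain.

Measure coverage for every trial and baseline before smoothing or interpolating. Count the analyzed eye's samples with positive diameter and no blink label, then divide by duration times sampling rate. Also locate the longest blink. If only ordinary blinks of a few hundred milliseconds separate coverage from the ratio, conventional screening suffices.

Otherwise, one workable scheme follows an 80% ratio screen by rejecting trials with blinks over 5,000 ms. Baselines need 200 valid samples and no blink over 500 ms. Delete zeros, blinks and 100 ms on either side of blinks, and review coverage for accumulated short gaps. Report usable seconds and exclusions, and schedule enough trials to withstand losing over a third.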